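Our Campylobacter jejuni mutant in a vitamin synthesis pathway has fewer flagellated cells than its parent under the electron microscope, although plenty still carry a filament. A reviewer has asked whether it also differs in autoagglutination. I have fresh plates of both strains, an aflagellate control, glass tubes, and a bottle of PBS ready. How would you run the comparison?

Use Mueller-Hinton broth with 0.002% Tween-20 and read it at 24 hours. A partly flagellated mutant can look normal in PBS or plain broth, and may catch up by 48 hours even with detergent.

Prepare triplicate 5 mL suspensions of each strain at an OD600 of 1.0. Measure the top 1 mL immediately and after 24 undisturbed hours at room temperature, then calculate 100 × (initial OD − later OD) / initial OD. The evidence for this medium is limited, so run PBS and plain broth alongside it and report all three.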